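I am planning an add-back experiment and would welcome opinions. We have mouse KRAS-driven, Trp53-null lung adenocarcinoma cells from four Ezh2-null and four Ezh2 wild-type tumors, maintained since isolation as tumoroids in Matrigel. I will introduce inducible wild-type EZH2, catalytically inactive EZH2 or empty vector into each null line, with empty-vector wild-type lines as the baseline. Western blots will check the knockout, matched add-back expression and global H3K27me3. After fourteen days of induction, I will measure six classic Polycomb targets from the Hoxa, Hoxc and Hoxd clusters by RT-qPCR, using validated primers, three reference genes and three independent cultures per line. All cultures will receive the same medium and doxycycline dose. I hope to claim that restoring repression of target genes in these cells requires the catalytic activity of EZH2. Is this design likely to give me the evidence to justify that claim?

Your controls cover several of the usual weaknesses of an add-back. Matched expression prevents an unstable mutant from passing as a catalytic requirement, equal doxycycline accounts for the inducer, and putting all three constructs into each of four lines guards against the quirks of one tumor. Fourteen days should also allow bulk H3K27me3 to recover, which your blot will check.

The comparison with inactive EZH2 only means something, though, if wild-type EZH2 lowers the transcripts you measure. Will these six respond? Hox genes earned their standing as Polycomb targets in embryos and stem cells, where Polycomb largely maintains silence at genes that are already off. Your cells have gone through tumor growth and culture without EZH2. Any Hox genes that switched on have had many divisions to establish active chromatin, and both ongoing transcription and its associated histone marks oppose PRC2. Those clusters may also have lost the H3K27me3 that helps the complex propagate repression. Other Hox genes may never have switched on, because EZH1 holds them silent or these lung cells lack the necessary activators.

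In either case, global H3K27me3 could return convincingly while your six transcripts barely move. Since they all belong to one gene family with shared regulation, they could easily fail together. Wild-type EZH2, inactive EZH2 and empty vector would then look alike, and you would learn nothing about catalysis, even if many other genes were being silenced again. More replicate cultures would only make that uninformative result more precise.

I cannot be sure that the Hox genes will fail, but nothing you have described shows that they are reversibly repressed in these tumoroids, so I would not count on this panel to justify the claim. First run RNA sequencing on the wild-type add-back and the empty-vector lines, and choose Polycomb targets that are raised in the nulls and fall on add-back. Then fix that panel and run your full comparison, including the inactive mutant, in fresh cultures.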